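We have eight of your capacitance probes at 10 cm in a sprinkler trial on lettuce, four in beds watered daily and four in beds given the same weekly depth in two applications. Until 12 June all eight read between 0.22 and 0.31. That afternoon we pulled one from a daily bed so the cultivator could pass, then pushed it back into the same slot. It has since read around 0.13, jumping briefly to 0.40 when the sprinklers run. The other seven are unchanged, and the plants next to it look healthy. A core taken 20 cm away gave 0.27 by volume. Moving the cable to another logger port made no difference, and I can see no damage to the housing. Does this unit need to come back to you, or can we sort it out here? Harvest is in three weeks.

You can almost certainly sort this out on site. Pushing the probe back into its old slot has probably left an air gap. It senses mostly the first few millimetres around it, so it reads low when the gap is empty and jumps when sprinkler water fills it. Your core at 0.27 shows that the bed itself is fine.

Reinstall it in undisturbed soil at least 15 to 20 cm from both the old slot and the core hole, clear of the cultivated strip. Match the other probes in orientation and distance from the plants. With the soil moist, dig a small hole and push the probe into the intact soil at 10 cm in one steady movement, without rocking or hammering. If you hit a stone, start again in a fresh spot. Backfill to the original firmness, and loop the cable below the probe so water cannot follow it in. Pressing soil around the old slot is less reliable because compaction also changes the reading.

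It should read roughly 0.22 to 0.31 straight away and follow the other three daily probes after two or three irrigations. A steady difference of 0.02 or 0.03 is normal between spots.

If it still reads low, compare it with a spare in air and then in a bucket of water, away from the sides, leaving the other seven in place. Without a spare, pack it firmly into a bucket of moist bed soil and check against a core. A sensible result means it needs seating again. If it stays low or jumps when you flex the cable, contact us with those readings about a replacement. Three probes should carry that treatment to harvest.

Exclude its data from the afternoon of 12 June until it settles, since a fixed offset cannot correct an air gap. Flag the new position and hand weed around it so it can stay put.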